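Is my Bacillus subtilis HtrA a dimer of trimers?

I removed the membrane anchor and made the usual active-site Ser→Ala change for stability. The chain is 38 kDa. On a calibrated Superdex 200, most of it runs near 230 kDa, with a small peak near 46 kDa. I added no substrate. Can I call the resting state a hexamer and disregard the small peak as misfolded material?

Neither conclusion follows yet, and the small peak could be the resting form. A flexible monomer can easily run at 1.2 times its sequence mass. Gram-positive HtrA ectodomains can be healthy monomers, so you have no obligation to find a trimer.

What you have sized is the mutant, and inactivation itself can produce hexamers. Nobody knows how widespread that is. Trapped host peptides may contribute, but the substitution may also alter the protein, so even a stripped, refolded sample would leave the question open.

Make the same construct with the serine put back. Try an ordinary nickel and size exclusion purification, since self-digestion may be negligible. Once a gel shows an intact chain and a β-casein assay shows activity, run it alongside the mutant at equal loads, say 10, 50 and 200 µM, with no substrate. Reinject your two mutant peaks separately as well, since slow exchange can preserve proportions set during preparation.

Publish the wild type's state as that of the resting ectodomain. If only the inactive protein forms hexamers, call them mutant-associated.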